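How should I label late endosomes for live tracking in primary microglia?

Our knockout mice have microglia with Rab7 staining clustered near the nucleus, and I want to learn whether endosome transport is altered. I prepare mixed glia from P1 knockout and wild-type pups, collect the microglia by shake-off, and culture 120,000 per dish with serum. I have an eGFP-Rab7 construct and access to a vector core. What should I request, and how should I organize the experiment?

Request single-stranded AAV-DJ, sometimes listed as AAV2/DJ, carrying CBh-eGFP-Rab7, and plan to record two days after transduction.

You may hear that microglia need a specially evolved capsid or mRNA, and that single-stranded genomes take most of a week to express. But susceptibility depends on both capsid and culture conditions. Serum-grown neonatal mouse microglia express from AAV-DJ within a couple of days, so those precautions would probably just cost time and money.

Put the cells on glass coated with collagen IV, in DMEM containing 10% FBS and 10 ng/mL CSF-1. Arrange to be done by the fourth day after plating.

Use an MOI of 5 × 10^4 vector genomes per cell, with volume = cells × MOI ÷ titer. If the core supplies 2 × 10^12 genomes/mL, each dish gets 3 µL. At 48 hours, look for weak fluorescence that is similar between cells. If you can follow the vesicles, leave the dose alone, especially as excess Rab7 can itself alter trafficking.

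This approach rests on one group's experience, and others have had mixed outcomes. For every new lot, therefore, also try 1 µL and 9 µL at that titer. Count positive cells and adopt the smallest dose that supports tracking.

Next, run qPCR for Il1b, Nos2 and Ptgs2 on untreated, virus-only and LPS-treated cells of both genotypes. The vector is not expected to raise these genes detectably, though that does not exclude subtler changes such as interferon signaling. Stimulate some transduced cells with LPS as well, to establish that they remain responsive.

Keep specialized capsids and mRNA in reserve for a failed pilot, or for a move to slices, living animals, or adult, human or serum-free cultures.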